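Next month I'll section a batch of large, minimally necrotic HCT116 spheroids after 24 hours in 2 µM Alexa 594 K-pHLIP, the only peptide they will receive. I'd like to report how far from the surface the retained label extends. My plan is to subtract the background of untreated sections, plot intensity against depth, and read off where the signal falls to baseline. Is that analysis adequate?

Reading off a single inward decline is the usual analysis, and it fails with pH-responsive pHLIP variant 3, whose signal dips beneath a nonspecific rim and then climbs to a much brighter core. Your spheroids receive only K-pHLIP, however. It does not insert, and it labels the rim while leaving the core unlabeled, so there is no inner rise to miss.

Go ahead as planned. Image equatorial sections at constant gain and exposure, subtract the untreated background, and report the depth at which the signal reaches baseline as the extent of retained label.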